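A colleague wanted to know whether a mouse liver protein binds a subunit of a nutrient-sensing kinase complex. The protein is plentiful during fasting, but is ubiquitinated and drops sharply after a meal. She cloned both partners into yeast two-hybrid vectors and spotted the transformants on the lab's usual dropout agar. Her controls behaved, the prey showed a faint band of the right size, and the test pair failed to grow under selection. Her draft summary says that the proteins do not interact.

That conclusion could mistake missing prey for missing affinity. The faint band and the behavior in liver suggest that yeast proteasomes may be clearing the fusion, a problem that stable control proteins cannot reveal.

She should repeat the assay on agar containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Per liter at 55°C, this requires 5 mL of a 15 mM stock in DMSO and 0.3 mL of 10% SDS, which gets the inhibitor into ordinary yeast. Mimicking fasting with rapamycin is less promising, because a protective dose may stop colony formation.

Tenfold dilutions of the pair and controls belong on growth-control plates and separate histidine and adenine selections, alongside equivalents lacking only MG-132. After three days at 30°C, better selective growth than the negative control, with equal growth otherwise, would justify a binding assay using purified proteins.

Whether the recipe transfers to her protein is uncertain. She should check that treatment strengthens the prey band. If it does not, poor expression or vacuolar breakdown remains possible, and the negative stays inconclusive.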